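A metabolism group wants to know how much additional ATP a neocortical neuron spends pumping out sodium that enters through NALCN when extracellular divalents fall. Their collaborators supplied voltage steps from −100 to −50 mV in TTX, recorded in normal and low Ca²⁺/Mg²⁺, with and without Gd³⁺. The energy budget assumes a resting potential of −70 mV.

The customary calculation converts the Gd³⁺-sensitive gain at −70 mV into sodium flux, but opposing currents can cancel electrically while sodium still enters. Low divalents may recruit a Gd³⁺-blocked outward current in these neurons, making the cost look up to roughly threefold smaller.

Define D as the low-minus-normal current without blocker, less the same difference with blocker. Then D = N + X, where N is inward NALCN current and X is outward. Because X appears minimal at −100 mV, N(−100) ≈ D(−100). Constant conductance and reversal at 0 mV give N(−70) ≈ 0.7 × D(−100). Approximating this as sodium current, with three ions exported per ATP,

ATP per second ≈ 0.7 × |D(−100)|/(3e),

where D is in amperes and e is 1.6 × 10⁻¹⁹ coulombs.

Support for X is limited, so check whether D reverses far below 0 mV. Also confirm that D(V)/V settles at the most negative voltages, or leave the cost unresolved.

Do not budget this as a worst case. NALCN can conduct less during hyperpolarization in cell lines, so the true expense could be nearly triple. It could also be lower if other channels contribute to D(−100).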